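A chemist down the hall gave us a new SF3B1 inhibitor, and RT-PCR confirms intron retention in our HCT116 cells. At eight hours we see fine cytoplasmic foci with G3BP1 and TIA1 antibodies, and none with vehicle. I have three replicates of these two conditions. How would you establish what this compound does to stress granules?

Foci like these appear whenever RNA-binding proteins concentrate, which happens in several kinds of assembly. Canonical stress granules form when initiation stalls and mRNA leaves polysomes, gathering with initiation factors and small ribosomal subunits. Blocking splicing suppresses them, probably by cutting the mRNA supply, and your unstressed cells cannot show that.

Make a challenge your priority. Give compound or vehicle for 6, 8 and 24 h, ending with or without 30 min of 0.25 mM arsenite. Measure granule size and the fraction of cells with granules. Look for shrinkage early and loss later, adjusting the schedule because it has been established in very few lines. Confirm using isoginkgetin, SF3B1 knockdown and thapsigargin.

Alongside, compare your foci with arsenite granules for eIF3b, eIF4B and RPS6 enrichment, dissolution by cycloheximide (100 μg/ml, 30 min) and prevention by ISRIB (5 μM, 3 h pretreatment). Blot for phosphorylated and total eIF2α too. Madrasin foci fail all these tests despite containing G3BP1, TIA1 and poly(A) RNA. If yours behave similarly overall, describe them as "stress-like granules".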